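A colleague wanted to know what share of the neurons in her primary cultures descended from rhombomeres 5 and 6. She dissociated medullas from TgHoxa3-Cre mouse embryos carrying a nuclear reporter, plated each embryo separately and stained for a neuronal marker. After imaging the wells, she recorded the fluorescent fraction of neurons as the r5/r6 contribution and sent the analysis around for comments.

The counting is reasonable, but the fraction may underestimate that contribution. Neurons descended from caudal r6 escape TgHoxa3-Cre, which acts in r5 and rostral r6. In a dish they look like any other unlabeled neuron, and imaging more wells cannot recover them.

She should repeat the preparation with MafB-Cre, which captures r5 and the entire sixth segment, alongside separate TgHoxa3-Cre and Egr2-Cre crosses to the identical reporter. Some embryos should be sectioned at about E11.5 to measure each domain beyond the r5 stripe of Egr2-Cre. This check matters because the boundaries rest on little evidence and could differ in her colony.

For each cultured embryo, she should divide labeled neurons by total neurons. The MafB-Cre value is her main estimate, and its excess over TgHoxa3-Cre suggests a caudal r6 contribution. Egr2-Cre estimates the r5 share only if her dissection excludes r3. She should also check for mosaic recombination and for Cre turning on in differentiated neurons, and retain the neuronal stain, since microglia express MafB too.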